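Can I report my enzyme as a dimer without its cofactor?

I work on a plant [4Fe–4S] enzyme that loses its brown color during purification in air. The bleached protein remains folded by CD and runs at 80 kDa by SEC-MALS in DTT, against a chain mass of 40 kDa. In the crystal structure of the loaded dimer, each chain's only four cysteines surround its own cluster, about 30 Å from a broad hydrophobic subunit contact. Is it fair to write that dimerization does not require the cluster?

Best answer: Yes, that is the natural reading, and your structure supports it.

Bleached dimers can mislead when the cluster normally sits between the subunits. Cysteines from both chains then converge on one spot, where an adventitious ion like zinc can hold them together without adding color. For those proteins, you would withhold judgment until you had tried thorough chelation, a ligand substitution and cluster reconstitution.

In your enzyme, each set of ligands belongs to one chain and lies far from its neighbor. Even if zinc settled into an empty pocket, it would not span the subunits. The hydrophobic contact already explains why they stay together.

Just complete the routine checks. Confirm that the cluster band near 400 nm is gone, that the calculated mass is level across the peak, and that a more dilute injection gives a similar value. Then report that the cluster-free enzyme is dimeric, giving the buffer and concentration range. Reserve the term "metal-free" for material whose metal content you have measured. Your present claim does not depend on that measurement.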